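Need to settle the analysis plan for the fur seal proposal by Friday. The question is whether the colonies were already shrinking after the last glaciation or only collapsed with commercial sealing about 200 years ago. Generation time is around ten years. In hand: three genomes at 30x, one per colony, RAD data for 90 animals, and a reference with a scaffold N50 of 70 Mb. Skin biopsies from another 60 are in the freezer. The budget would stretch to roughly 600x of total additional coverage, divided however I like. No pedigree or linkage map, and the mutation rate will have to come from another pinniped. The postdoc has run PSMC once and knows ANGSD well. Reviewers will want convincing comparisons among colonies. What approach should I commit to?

Sequence the 60 biopsies at 10x, ideally 20 per colony. Use ANGSD site frequency spectra in fastsimcoal2 to compare postglacial decline, sealing collapse and both, allowing migration.

Add GONE for the last 100 generations, since sealing, 20 generations ago, is too recent for PSMC. Use filtered genotypes on long autosomal scaffolds, assuming 1 cM/Mb and testing 0.5 to 2. Check structure with your RAD data first, because migration biases GONE, and pool colonies if they are indistinguishable.

Keep PSMC on the existing genomes for older history, and report dates across plausible mutation rates. Run -p patterns starting 4, 2+2 and 1+1+1+1, choosing per genome to minimise single-step spikes. Splitting can create or remove these, so confirm colony differences under a shared pattern.

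If colonies are unevenly sampled, choose 45 balanced animals at 13x. For reviewers, include a small simulation testing whether the design distinguishes the three histories.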